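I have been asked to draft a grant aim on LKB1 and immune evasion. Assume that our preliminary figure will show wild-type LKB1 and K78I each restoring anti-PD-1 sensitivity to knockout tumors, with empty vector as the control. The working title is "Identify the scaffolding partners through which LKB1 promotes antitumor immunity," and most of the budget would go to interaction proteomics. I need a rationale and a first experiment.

I cannot build this aim on K78I rescue. That allele reportedly retains about 10% activity, so the proteomics could end up chasing a scaffolding explanation for a catalytic effect. My rationale will say that a partly active allele restores sensitivity.

The first experiment will compare empty vector, wild type, K78I and inactive D194A at matched protein levels, with phospho-SIK confirming D194A's inactivity. How D194A affects this response is still an open question. I will retitle the aim "Determine whether LKB1 promotes antitumor immunity through catalysis" and commit to the scaffolding search if D194A also rescues.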